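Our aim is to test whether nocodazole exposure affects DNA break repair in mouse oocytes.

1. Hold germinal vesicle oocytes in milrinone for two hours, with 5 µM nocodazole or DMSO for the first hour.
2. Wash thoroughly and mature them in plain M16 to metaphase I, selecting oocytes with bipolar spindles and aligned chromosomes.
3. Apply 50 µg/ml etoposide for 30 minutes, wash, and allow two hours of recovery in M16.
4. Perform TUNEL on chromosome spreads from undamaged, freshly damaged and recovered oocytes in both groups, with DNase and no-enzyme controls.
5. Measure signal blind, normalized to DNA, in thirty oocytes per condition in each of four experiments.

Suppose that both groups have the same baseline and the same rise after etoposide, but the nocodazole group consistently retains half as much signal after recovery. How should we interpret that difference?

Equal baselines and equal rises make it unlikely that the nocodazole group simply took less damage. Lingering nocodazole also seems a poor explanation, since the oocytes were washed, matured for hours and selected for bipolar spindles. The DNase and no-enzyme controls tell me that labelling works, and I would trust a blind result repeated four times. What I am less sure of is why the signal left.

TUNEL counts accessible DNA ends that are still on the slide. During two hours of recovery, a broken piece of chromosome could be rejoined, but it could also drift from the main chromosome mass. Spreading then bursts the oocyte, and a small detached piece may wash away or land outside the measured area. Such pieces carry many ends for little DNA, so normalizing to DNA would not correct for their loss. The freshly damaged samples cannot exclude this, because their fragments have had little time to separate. But is there a reason for one group to lose more fragments, or to label less well, than the other? There would be if nocodazole were present during damage and recovery, because broken chromosomes left without a spindle might change their organization and behave differently on the slide. Here the drug was washed out at the germinal vesicle stage, hours before etoposide, and every selected oocyte had since built a bipolar spindle and aligned its chromosomes. Both groups then recover in the same medium with their microtubules in place. Nothing in the design points to unequal fragment loss or unequal access for the labelling enzyme.

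I would therefore go ahead as planned and read the lower signal as fewer remaining breaks. Provided the difference holds with the four experiments as replicates, it supports more efficient repair after earlier, transient nocodazole exposure in oocytes that reach a normal metaphase I. I would report that conclusion and leave the mechanism open, since TUNEL does not show how the ends were rejoined.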